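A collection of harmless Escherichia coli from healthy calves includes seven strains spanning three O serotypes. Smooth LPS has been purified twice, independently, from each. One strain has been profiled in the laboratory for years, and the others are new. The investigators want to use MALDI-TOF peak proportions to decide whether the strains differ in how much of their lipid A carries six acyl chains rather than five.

The natural first move is to heat every sample in 1% acetic acid and 1% SDS at 100°C for an hour and compare peak ratios. Consider what those ratios contain.

Let a lipid A form have abundance A, released fraction f and instrument response r. Intact LPS contributes almost nothing, so its intensity is I = A × f × r. For two forms,

I₆/I₅ = (A₆/A₅) × (f₆/f₅) × (r₆/r₅).

Consistent measurement keeps the last factor roughly constant. The middle factor approaches one when both forms are almost fully released, but is otherwise unknown. Release can differ greatly within a species, with a resistant strain needing perhaps fourfold more acid, SDS and time. Neither the frequency nor the cause is established, so serotype cannot substitute for measurement. The procedure follows from this.

First, estimate overall release. Treat a little of each LPS under the starting conditions, including the familiar strain. On silver-stained SDS-PAGE, compare equal treated and untreated amounts with a tenfold dilution of the untreated material. The ladder represents uncleaved molecules, so one weaker than the dilution implies that 1 − f is below about 0.1.

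Second, raise f wherever the ladder remains. Use 2% of both reagents at 100°C, withdrawing gel samples every hour for four hours. If that fails, repeat with 4% of both.

Third, protect A. Acid can turn a six-chain form into a five-chain form, so each main sample receives only the least severe treatment that eliminates its ladder.

Fourth, test whether an escalated result depends on the method. Hydrolyze that strain's other preparation in 1 M acetic acid at 100°C for 1.5 to 4 hours and compare ratios.

Finally, since both methods might inflict the same damage, expose the familiar strain to standard and escalated conditions. Look for acyl losses and decreases of 80 Da (phosphate) or 131 Da (aminoarabinose), and report each ratio with its hydrolysis conditions.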